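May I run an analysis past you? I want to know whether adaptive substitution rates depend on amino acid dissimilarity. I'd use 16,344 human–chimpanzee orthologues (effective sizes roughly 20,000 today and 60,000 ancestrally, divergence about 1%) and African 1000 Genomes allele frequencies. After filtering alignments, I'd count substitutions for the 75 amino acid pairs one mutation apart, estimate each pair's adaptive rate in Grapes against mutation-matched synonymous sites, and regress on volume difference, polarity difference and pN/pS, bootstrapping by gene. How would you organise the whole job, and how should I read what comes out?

Grapes predicts nonadaptive divergence from today's polymorphism and calls the excess adaptive. So I wonder about the shrinkage. Your larger ancestral population purged harmful mutations better, meaning Grapes will subtract too much. With a gamma shape near 0.2, a threefold contraction makes up to roughly a fifth of that subtraction excessive. The error is largest for similar, weakly constrained pairs, so it tilts adaptation towards rising with dissimilarity. I'd expect the real trend to fall, since small changes are more often beneficial, and contraction would only soften that.

I'd filter alignments, build each pair's counts and frequency spectra with matched synonymous sites, and fit Grapes. Use ωa, because α also reflects constraint. Regress on each predictor with inverse-variance weights, then jointly, repeating everything per gene bootstrap. Split the polymorphisms so pN/pS and ωa don't share sampling noise.

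If ωa falls with volume and polarity difference and rises with pN/pS, read that as real and probably understated. Only a flat or reversed trend would need contraction simulations before you interpret it.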